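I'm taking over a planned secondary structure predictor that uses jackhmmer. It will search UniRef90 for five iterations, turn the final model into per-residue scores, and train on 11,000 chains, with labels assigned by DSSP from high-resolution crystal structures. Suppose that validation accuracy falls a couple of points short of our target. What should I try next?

Bad labels would be most people's guess, but well-resolved structures make that unlikely.

I'm more interested in using the widest stage of an expanding search to describe a single member. As a collection grows more varied, its summary can lose what was peculiar to that member. My fifth model may include relatives that share the fold but end their helices elsewhere. Accuracy would suffer, and I might waste weeks enlarging the network.

With PSI-BLAST, accuracy can slip with each round after the second, probably for this reason. Results differ among labs even there, so for jackhmmer it is only a suspicion.

To settle whether earlier profiles work better, I'll save the intermediate models and identify those built from the hits of iterations 1 and 2. I'll train on each alone, on both side by side as 40 unsquashed log-odds per residue, and on the fifth. With several seeds and a bootstrap over validation chains, I'll switch to the early pair if its advantage holds.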